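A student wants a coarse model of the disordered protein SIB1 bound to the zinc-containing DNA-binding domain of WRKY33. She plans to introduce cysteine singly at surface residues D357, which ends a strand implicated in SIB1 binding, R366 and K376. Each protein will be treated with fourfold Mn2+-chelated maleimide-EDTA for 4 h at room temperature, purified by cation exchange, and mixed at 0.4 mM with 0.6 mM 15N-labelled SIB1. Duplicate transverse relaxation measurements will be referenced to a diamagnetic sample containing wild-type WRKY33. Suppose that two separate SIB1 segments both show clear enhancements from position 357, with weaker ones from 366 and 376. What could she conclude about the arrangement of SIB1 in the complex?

Subtracting the wild-type reference assumes that SIB1 relaxes identically in both samples apart from the manganese. The samples also differ by a substitution and a tag, and D357 borders the proposed binding site. Altered binding could change the bound fraction and exchange broadening, neither of which would cancel. However, the residue is exposed and at the end of the strand, and weaker binding would usually lower SIB1 relaxation rates, reducing the apparent enhancement. Mismatches of a few per second are plausible, whereas Mn2+ within roughly 20 Å gives tens per second or more. At these concentrations, a modest loss of affinity would also leave much of the domain occupied. This could distort small effects and exact distances, but is unlikely to create two clear patches.

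The maleimide could also attack the native zinc-binding cysteines, misplacing the label and damaging the fold. Zinc coordination slows their reaction relative to an exposed cysteine, the chelator is already loaded, and cation exchange removes free reagent and probably much damaged protein. Dominant labelling of the zinc site would also tend to make the three samples look alike, contrary to the result. An intact mass and a comparison of SIB1 shift changes with tagged and wild-type protein would be sensible confirmation.

The remaining limit is averaging. Enhancement falls with the sixth power of distance, so briefly populated close approaches can contribute strongly. With SIB1 in excess, the observed values also average over free and bound molecules, assuming fast exchange.

She can conclude that both SIB1 segments approach the side of the domain around 357, and lie farther on average from 366 and 376. That supports a coarse model with loose restraints and flexible tags. It does not establish that both segments sit there simultaneously, so she should allow an ensemble in which they alternate, particularly if one conformation cannot satisfy all the restraints.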